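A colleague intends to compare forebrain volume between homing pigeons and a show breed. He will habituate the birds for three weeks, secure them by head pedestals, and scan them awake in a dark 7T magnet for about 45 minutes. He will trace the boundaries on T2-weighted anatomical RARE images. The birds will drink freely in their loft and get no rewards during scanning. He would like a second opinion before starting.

The plan is sound. It resembles a setup that needs more thought, namely visual fMRI, in which habituated pigeons can appear to nap while they are meant to be watching lights. There, if filming reveals dozing and a mixed response is acceptable, one can try withholding water overnight, with ethical approval, and supplying a sip at each light. With single-shot RARE at 7T, drinking has little effect on head movement or image quality. One then checks that the eyes stay open and attributes the response to light and water together.

His measurement, however, comes from anatomical images. The outline of the forebrain does not depend on attention or open eyes, and he has no stimulus that a bird could miss. A pigeon that sits quietly with its eyes shut, for whatever reason, gives him a perfectly usable scan. Making it thirsty would add a welfare cost with nothing gained for the comparison.

He should keep normal access to water, scan without rewards, inspect the images for motion as he ordinarily would, and trace the volumes as proposed.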